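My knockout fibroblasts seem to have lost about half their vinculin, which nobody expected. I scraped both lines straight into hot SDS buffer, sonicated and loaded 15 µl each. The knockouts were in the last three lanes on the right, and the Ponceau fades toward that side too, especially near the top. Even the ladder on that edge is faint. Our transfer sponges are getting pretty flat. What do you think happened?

Most likely the right side of your gel transferred poorly, and the knockouts happened to be sitting there. The faint ladder is the giveaway, because it knows nothing about genotype or lysate concentration. Flat sponges give weak, uneven contact, and large proteins tend to suffer most, which fits both the fading near the top and the loss of vinculin at about 117 kDa. I wouldn't believe the drop from this blot.

If you still have the gel, stain it with Coomassie. More protein left in the upper right would support poor transfer, although a clean gel doesn't exclude it. Don't try to rescue the numbers with GAPDH or actin, since smaller proteins won't have suffered equally.

Unequal loading could also contribute, because 15 µl of each lysate only matches if the cultures yielded the same amount of protein. Run a BCA if your buffer has no reducing agent or dye. Otherwise, compare the lysates on a Coomassie gel and adjust the volumes. Hot SDS with sonication extracts vinculin well, so keep that step.

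Then rerun the same lysates at about 10 µg per lane on an 8% or gradient gel, alternating control and knockout, with a ladder at both edges. Include a half load of control to see what a real 50% drop looks like. Replace the sponges, or add extra filter paper until the cassette closes snugly, and roll out any bubbles. Transfer cold and fully submerged at 100 V for about 90 minutes, and check that the Ponceau is even before blocking. If the same side still fades, try another cassette and inspect the electrode wires.

If the difference disappears, it was technical. If it follows the knockout lanes after total protein normalization, confirm it in fresh lysates at matched confluence and in a second clone or rescued line, since fibroblast clones can differ for reasons unrelated to the knockout.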